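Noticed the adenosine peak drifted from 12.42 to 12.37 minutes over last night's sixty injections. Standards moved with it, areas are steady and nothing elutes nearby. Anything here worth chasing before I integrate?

No, go ahead and integrate. That is three seconds, or 0.4%, over sixty injections, which is ordinary drift from small changes in column temperature or mobile phase. Centre the retention window near 12.40 minutes, allow about 0.2 minutes either side, and glance at the first and last injections to confirm that the baselines are drawn consistently.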